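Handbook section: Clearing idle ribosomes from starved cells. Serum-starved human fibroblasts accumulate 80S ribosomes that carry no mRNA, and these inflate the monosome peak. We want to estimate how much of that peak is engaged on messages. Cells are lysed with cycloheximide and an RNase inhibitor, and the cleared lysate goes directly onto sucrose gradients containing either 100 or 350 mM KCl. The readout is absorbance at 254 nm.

The usual approach is to raise the salt to remove non-translating material, and its flaw appears when the same buffer hosts a micrococcal nuclease digest. There, 3′UTR footprints survive salt but succumb to digestion, so 350 mM can leave a larger share than 100 mM. Reports of that effect are mixed, and anyone footprinting should check it by titrating the enzyme at both concentrations.

Our lysate reaches the gradient undigested, so salt has no digestion step to alter. Use the standard procedure.

1. Divide one lysate equally and adjust each half to its gradient's KCl concentration, so that both start with the same ribosomes.
2. Keep magnesium identical, because it also affects subunit association.
3. Spin both gradients together, so that their peaks are comparable.
4. Subtract a blank trace and integrate the peaks. Vacant ribosomes tend to split in high salt, while elongating ones largely hold together.
5. Divide the high-salt 80S area by the low-salt area to approximate the engaged fraction. Confirm that the subunit peaks grew, since this distinguishes dissociation from sample loss.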